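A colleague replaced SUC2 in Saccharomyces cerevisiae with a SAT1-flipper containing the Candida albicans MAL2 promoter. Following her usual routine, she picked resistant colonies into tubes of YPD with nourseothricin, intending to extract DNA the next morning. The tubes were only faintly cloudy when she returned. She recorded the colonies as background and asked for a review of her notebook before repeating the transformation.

She should keep those colonies. With this cassette integrated, even correct S. cerevisiae clones grow badly in nourseothricin broth, so faint tubes cannot identify background. They do grow on selective plates. She should restreak them on YPD agar with 10 or 75 µg/mL nourseothricin, checking that the parent fails at that dose, then patch single colonies on the same medium and scrape cells for PCR. Repeating the overnights without drug would risk marker loss, because glucose does not fully silence MAL2-driven FLP. The clones belong on selective agar until she wants excision.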